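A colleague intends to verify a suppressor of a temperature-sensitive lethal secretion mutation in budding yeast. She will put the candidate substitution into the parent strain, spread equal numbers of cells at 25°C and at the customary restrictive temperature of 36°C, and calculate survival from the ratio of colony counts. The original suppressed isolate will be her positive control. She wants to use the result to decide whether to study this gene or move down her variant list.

Colony counts like these arise from the combined effects of the lethal allele, the suppressor, the rest of the genome and the exact temperature. A screen selects a whole isolate that survives, whereas her reconstruction asks one substitution to do the job in the parent.

In C. elegans, a suppressor can be essential to an isolate's rescue and still do very little when rebuilt, until the temperature is eased by half a degree. That knowledge comes from a single allele, and how often yeast behaves similarly is not established. She should check before reading a nearly empty plate as a wrong gene.

I would amend the plan in four ways.

1. Plate the rebuilt strain at 36°C and at a slightly milder temperature. She can start with 35.5°C, though the offset is borrowed from worms and is not an optimum. She should verify both temperatures where the plates sit.
2. Plate the unedited parent alongside it each time. The parent may also survive better when cooler, so only survival above the parent's at that temperature counts as rescue.
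3. If the substitution reduces viability in otherwise normal cells, change the baseline. Expected survival is then the parent's surviving fraction multiplied by that of the substitution-only strain, both measured at the same temperature.
4. Repair the candidate to wild type in the original isolate, and plate repaired and unrepaired cells at 36°C. Loss of rescue shows that the substitution is necessary there, however poorly it performs after reconstruction.

Clear rescue at 36°C is enough, and she can then omit the milder plates. A clear advantage over baseline only at the milder setting makes it a partial suppressor worth keeping. If neither setting shows rescue, she should stay with the gene if repair eliminates or clearly reduces the isolate's rescue, and otherwise take the next variant.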